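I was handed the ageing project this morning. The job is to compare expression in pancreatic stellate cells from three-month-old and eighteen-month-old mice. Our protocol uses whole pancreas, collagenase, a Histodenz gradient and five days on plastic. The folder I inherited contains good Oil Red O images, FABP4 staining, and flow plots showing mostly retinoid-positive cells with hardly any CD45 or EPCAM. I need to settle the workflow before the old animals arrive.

The natural first move would be to trust those plots, perhaps gate out EPCAM, CD45 and CD31 for safety, and extract RNA. But that would leave mesothelium in the tube. I am digesting the organ with its covering on, and those cells can end up in the same band. They express Fabp4, and many seem to fall inside the retinoid gate. Something like one cell in three could be mesothelial without anything in this folder looking wrong. If that share varies with age, I would mistake it for gene regulation.

That figure is only weakly supported, and I cannot assume it holds for old mice. What I need most is a direct count at each age.

I will take aliquots on day five, when we harvest, because the mixture may drift in culture. One gets a double stain, with SCA1 for fibroblasts and GPM6A for mesothelium, and total nuclei as my denominator. Another goes to qPCR, setting Msln and Upk1b against the fibroblast genes Dpt and Ly6a.

If either age has appreciable mesothelium, I will sort both identically, taking retinoid-positive, F4/80-negative cells and, crucially, requiring SCA1. I will also drop CD31-positive and CD45-positive events, since some of those carry SCA1. LY6C and DPP4 stay out of the selection because they would give me only subsets.

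Afterwards I will redo the stain and qPCR. Msln and Upk1b should plunge while Dpt holds. There is no validated threshold, so my working goal is 90% or more SCA1-positive and below 5% GPM6A-positive. I will keep unsorted wells for an Acta2 comparison, in case the sorter activates the cells.

When the reads arrive, I will look at Msln and Upk1b before anything else. If they are substantial, I still have a mixture, and any age difference may come from its proportions.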